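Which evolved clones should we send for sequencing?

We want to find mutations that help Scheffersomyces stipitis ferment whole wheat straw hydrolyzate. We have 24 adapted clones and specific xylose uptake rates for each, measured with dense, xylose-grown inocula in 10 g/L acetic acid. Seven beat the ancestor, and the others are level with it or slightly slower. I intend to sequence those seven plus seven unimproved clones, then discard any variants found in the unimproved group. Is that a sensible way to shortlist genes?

Check the group labels before paying for sequencing. Your assay measured cells whose xylose metabolism was already induced. In whole hydrolyzate, cells consume glucose first and must start using xylose while stressed by acid. A clone that has become better at this changeover can look ordinary after growth on xylose yet lead after growth on glucose. Your filter would throw away its useful mutations.

Reclassify the clones as follows.

1. Give all 24 clones and the ancestor two precultures in the same defined medium, one with 50 g/L glucose and one with 50 g/L xylose. Replicate them independently.
2. Collect cells at a matched stage before the sugar is gone, because glucose depletion can lift repression. Wash in sugar-free medium and inoculate promptly at an optical density of 40–50.
3. Ferment 65 g/L xylose with 0, 5, 10 and 15 g/L acetic acid at equal pH and aeration. The acid-free flasks distinguish a generally quicker changeover from one that better withstands acid.
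4. Compute q as the fall in xylose concentration divided by the product of elapsed time and mean biomass concentration. Use a shared interval from inoculation until before the first culture exhausts its xylose. Record ethanol yield as well.
5. Compare clones with the ancestor separately for each preculture, and calculate q(glucose-grown)/q(xylose-grown). A ratio near one means that prior growth on glucose costs little. Test the strain × preculture interaction before combining any data.
6. Where the rankings conflict, give priority to the glucose-grown one, and verify specific and volumetric rates in your straw hydrolyzate.

Then sequence better switchers and clones with better induced uptake as separate groups. Use a clone as an unimproved control only if it shows no gain after either preculture.

Such reversals have little evidence behind them so far and no established mechanism. Your labels may hold, but the whole gene shortlist depends on them.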